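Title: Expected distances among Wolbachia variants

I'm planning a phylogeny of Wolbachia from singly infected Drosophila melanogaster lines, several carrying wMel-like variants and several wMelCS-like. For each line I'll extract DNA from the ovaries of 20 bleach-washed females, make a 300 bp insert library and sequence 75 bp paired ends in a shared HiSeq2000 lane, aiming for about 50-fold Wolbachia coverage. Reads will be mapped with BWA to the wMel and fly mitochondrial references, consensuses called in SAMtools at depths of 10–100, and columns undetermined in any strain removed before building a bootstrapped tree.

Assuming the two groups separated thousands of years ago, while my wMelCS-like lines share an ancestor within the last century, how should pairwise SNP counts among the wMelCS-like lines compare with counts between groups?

I'll start with how many real differences there should be. The genome is about 1.3 Mb, and a rough substitution rate of 5–10 per billion sites per year gives about 0.01 changes per lineage per year. Two lines separated for at most a century should then differ by around two SNPs or fewer. Groups separated for, say, 3,000–8,000 years should differ by roughly 60–160, far too few for repeated substitutions to matter.

Could errors swamp such a small within-group signal? Even a few false calls per genome would rival it, and it would take dozens to blur the groups. But with raw errors below about 1% and 50 reads per site, a wrong majority is vanishingly unlikely, and it remains very rare at the ten-read minimum. Systematic mismapping is more credible, since 75 bp reads cannot resolve all of Wolbachia's repeats. However, similarly processed, closely related genomes should share most such artefacts, and the depth limits and removal of undetermined columns exclude many others. I would expect at most a few, easily inspected in the alignments.

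The filtering also discards real sites, but 50-fold coverage sits comfortably within the depth window. Losing roughly a tenth of the genome would shrink both distances about equally.

I therefore expect the wMelCS-like lines to be identical or differ by a few SNPs, against many tens to a couple of hundred between groups, a contrast of tens of times or more. The split between groups should be strongly supported, while branching within wMelCS will probably remain unresolved because so few mutations have accumulated.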